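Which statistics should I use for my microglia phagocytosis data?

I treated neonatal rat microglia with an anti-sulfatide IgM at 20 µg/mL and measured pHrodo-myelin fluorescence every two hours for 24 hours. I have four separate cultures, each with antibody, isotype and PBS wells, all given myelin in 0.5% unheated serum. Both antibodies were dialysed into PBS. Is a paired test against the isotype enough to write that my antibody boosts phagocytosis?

Testing against the isotype alone is customary, but it assumes that control IgM leaves uptake untouched, and it can actually lower it. If yours halved uptake, a useless antibody would appear to double it.

Use your PBS wells as the baseline. Subtract background and take the area under each curve for antibody (T), isotype (C) and PBS (V). Within each culture, work out T/V, C/V and T/C. For each ratio, take the four natural logs, calculate mean ± 3.18 × SD/2, and exponentiate to get a 95% interval.

You can write "boosts phagocytosis" only if the lower limit for T/V exceeds 1. Add "specifically" if T/C clears the same bar. If just T/C does, you have not shown a boost, and C/V will tell you whether the isotype fell instead. Show all three in your paper.

This suppression is documented for only one control product in one lab, so let your own C/V decide. If it departs from 1, try a different nonbinding IgM as well.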